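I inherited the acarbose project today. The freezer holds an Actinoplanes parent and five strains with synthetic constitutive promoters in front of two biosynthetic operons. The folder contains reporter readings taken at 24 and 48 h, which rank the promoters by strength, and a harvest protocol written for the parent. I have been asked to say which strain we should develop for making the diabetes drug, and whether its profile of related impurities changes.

The earliest reporter reading is at 24 h, so I know nothing about these promoters during early growth. Nor do I know how long they stay on. Swapping in ermEp1 derivatives can push Streptomyces production back by half a day and stretch it for days. Support for that is slim, and this is another genus, so I need my own curves before trusting the inherited harvest.

I'll run all six strains in triplicate, measuring dry biomass, acarbose and its relatives at 12 h intervals, with extra points from 12 to 30 h. I'll go to 96 h at minimum, and onward until titers level off. Each onset lies between my last negative and first positive samples. Impurities need following throughout, since late production may draw on different precursors.

I'll repeat the reporters on that schedule in production medium, including the native promoters, and calculate (sample activity − promoterless activity) / dry biomass. RNA will tell me whether the cluster agrees.

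Balance is a separate question, so I also want single replacements. My recommendation will rest on yield and purity at each strain's own harvest.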